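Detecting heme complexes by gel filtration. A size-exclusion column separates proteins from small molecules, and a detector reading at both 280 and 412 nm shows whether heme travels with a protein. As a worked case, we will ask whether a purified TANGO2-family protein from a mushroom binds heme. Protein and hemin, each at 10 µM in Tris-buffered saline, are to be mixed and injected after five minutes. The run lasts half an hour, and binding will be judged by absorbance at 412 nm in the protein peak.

Injection ends the incubation, because the column separates protein from free hemin. This matters for slowly developing signals. In cuvettes, the related Shewanella oneidensis protein HtpA requires more than four hours to produce its 412 nm peak without reductant, while 5 mM dithiothreitol (DTT) yields a larger peak sooner. Those timings are not established for the mushroom protein, but comparable behavior would make it elute looking like a nonbinder.

Prepare mixtures with and without 5 mM fresh DTT, together with hemin-only and protein-only controls for each. Keep them dark at 20 °C. Before injecting, scan them from 300 to 600 nm at zero time, at 30 minutes and hourly for six hours, subtracting buffer and then both equally aged controls. Inject the mixture with the clearer signal once it plateaus, along with its controls and a similarly treated nonbinder. Weak complexes can dissociate on a column, so judge negatives by the spectra. If those are blank, check folding and try anaerobic sodium dithionite before recording that binding was not detected.

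A student might ask, "What is the DTT doing, and would the procedure change if we knew?"

Reduction of the iron is one candidate, and an effect on the protein, such as disulfide cleavage, is another. Neither is proven, and the procedure relies on neither. Incubate both ways before using the column.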